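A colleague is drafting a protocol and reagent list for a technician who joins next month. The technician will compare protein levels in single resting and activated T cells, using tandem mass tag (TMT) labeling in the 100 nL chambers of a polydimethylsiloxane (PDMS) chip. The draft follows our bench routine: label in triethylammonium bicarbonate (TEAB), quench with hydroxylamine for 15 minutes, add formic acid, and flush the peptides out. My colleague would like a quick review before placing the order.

The draft needs a different quencher. When hydroxylamine and formic acid are combined inside PDMS, bubbles form and the channels darken. Those bubbles can push sample out of place and block the flow needed to collect it. Tris prevents both effects, and its primary amine uses up the leftover TMT.

The reagent list for this stage should therefore read dodecyl maltoside, TMT, acetonitrile, TEAB, 200 mM Tris and 10% formic acid. I would write the procedure as follows.

1. Prepare the digests in chambers coated with dodecyl maltoside.
2. Label them with TMT for one hour in 10% acetonitrile and 100 mM TEAB.
3. Once labeling is over, deliver 20 nL of the 200 mM Tris solution to each chamber.
4. Incubate for a second hour.
5. Bring each chamber to 5% formic acid using the 10% solution.
6. Keep the chip at 40 °C for 55 minutes before collection.

Make sure that the 15-minute timing leaves the draft along with the hydroxylamine. Reagents can mix slowly on a chip, and the time required for complete quenching isn't established, so the technician should wait the whole hour.

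A newcomer will probably ask why the bench recipe misbehaves here. It may be that acid breaks hydroxylamine down, giving off gas and disrupting the polymer. That is only a possibility, and the dark appearance could also come from tiny bubbles scattering light in undamaged PDMS. The choice of quencher doesn't depend on which account is right. If the technician suspects carbon dioxide from the bicarbonate, explain that Tris prevents the trouble with TEAB and formic acid both still in the chamber.

Keep TEAB on the order, replace hydroxylamine with Tris, and issue the protocol with the one-hour quench.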